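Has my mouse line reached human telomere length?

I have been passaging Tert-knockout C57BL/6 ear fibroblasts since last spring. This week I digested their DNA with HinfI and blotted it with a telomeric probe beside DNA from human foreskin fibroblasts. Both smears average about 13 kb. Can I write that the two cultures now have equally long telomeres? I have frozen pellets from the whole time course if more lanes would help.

No, your mouse repeat tracts are probably much shorter. HinfI leaves roughly 10 kb of subtelomere attached to mouse telomeres, but only a few kilobases on human ones. That changes your conclusion, so a footnote won't do.

Load equal amounts of digested wild-type and time-course DNA on one pulsed-field gel. Plot each lane's mean fragment length against its total telomeric signal and fit a line. Zero signal means zero repeats, so the intercept estimates the subtelomeric length. Subtract it, correct the human value with its own offset, and compare those numbers.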